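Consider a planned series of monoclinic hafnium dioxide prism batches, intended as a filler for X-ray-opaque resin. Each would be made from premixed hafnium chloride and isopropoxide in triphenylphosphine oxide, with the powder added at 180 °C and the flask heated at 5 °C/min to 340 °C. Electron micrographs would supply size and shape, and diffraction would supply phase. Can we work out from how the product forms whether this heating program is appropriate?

The solvent is the triphenyl compound, and that detail decides the matter. Begin with what a ramp does. The time spent below the final temperature is the temperature interval divided by the heating rate, so (340 − 180)/5 gives 32 minutes. Adding the powder to solvent already at 340 °C removes that period. Changing routes is worthwhile only if doing so gives a more useful product.

In trioctylphosphine oxide, the route does change the product. The ramp yields monoclinic rods, while hot addition yields dots near 4 nm that diffraction indicates are tetragonal. Nucleation during the warm-up is one candidate explanation, and the argument here does not depend on it.

In triphenylphosphine oxide, the ramp yields monoclinic prisms, and hot addition leaves their size and shape essentially unchanged. The phase from the ramp therefore already matches the target, and the dimensions gain nothing from opening a much hotter flask. It follows that the ordinary program is the right one. Add the powder at 180 °C and ramp at 5 °C/min for the whole series.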